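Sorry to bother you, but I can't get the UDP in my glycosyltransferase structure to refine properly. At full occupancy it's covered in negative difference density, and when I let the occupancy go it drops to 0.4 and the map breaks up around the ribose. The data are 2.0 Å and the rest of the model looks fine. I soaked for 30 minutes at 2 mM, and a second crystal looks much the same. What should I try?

The likeliest explanation is that the site is only partly filled, so I'd change the soak. At 0.4 occupancy and 2.0 Å, broken ribose density is expected.

First check whether your enzyme needs a divalent metal, as most GT-A enzymes do to bind the diphosphate. If so, include 5 to 10 mM MnCl2 and avoid citrate or EDTA. Try 10 to 20 mM fresh, pH-adjusted UDP for two hours and overnight. Keep UDP and any metal at the same concentrations in the cryoprotectant, because a weak ligand can wash out in seconds.

The other possibility is that some of the density belongs to something else, especially if your crystals grew in sulfate or phosphate. Delete UDP, refine, and inspect the omit and polder maps. Density for both uracil and diphosphate supports partial UDP, whereas a lone tetrahedral peak suggests a competing anion, which you should exchange out before soaking.

If UDP is convincing, refine one occupancy for the whole molecule, starting with B factors near those of neighboring residues, and look for alternate conformations in nearby loops. Reporting it at 0.4 is perfectly respectable.

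If stronger soaks don't help or crack the crystals, cocrystallize with 5 to 10 mM UDP, plus acceptor if available, since the lattice may prevent a loop from closing over the site.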